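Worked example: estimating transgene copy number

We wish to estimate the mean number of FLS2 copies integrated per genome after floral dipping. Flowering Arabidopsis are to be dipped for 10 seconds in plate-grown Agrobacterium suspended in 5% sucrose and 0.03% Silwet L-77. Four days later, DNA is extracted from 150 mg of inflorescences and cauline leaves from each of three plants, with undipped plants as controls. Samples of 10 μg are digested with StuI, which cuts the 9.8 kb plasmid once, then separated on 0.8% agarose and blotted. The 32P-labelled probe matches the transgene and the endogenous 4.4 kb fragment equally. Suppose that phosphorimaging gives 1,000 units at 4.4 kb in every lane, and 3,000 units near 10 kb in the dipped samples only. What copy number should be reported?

The arithmetic is tempting: 3,000 divided by 1,000 gives three copies per endogenous FLS2 copy, or six per diploid genome. That only measures integration, though, if the extra signal comes from plant chromosomes.

Bacterial carryover into offspring can confuse such blots, but your exposure is much more direct. You are extracting the very tissue that was coated with Agrobacterium four days earlier, with no intervening generation or step to remove it. The bacteria survive on and within that tissue, and their plasmid will copurify with plant DNA. Six plasmids per diploid genome would explain the whole signal. With a multicopy vector, that takes only roughly one bacterium per plant genome, which is plausible here. Undipped controls cannot exclude this, because they lack the bacteria too.

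The band size points the same way. One StuI cut turns the circular plasmid into a 9.8 kb linear molecule. Integrated T-DNA would generally give junction fragments whose sizes depend on the nearest plant StuI sites, so independent insertions would scatter down the lane. Tandem repeats of the entire plasmid could give a unit-length band, but they would have to be present at several copies per cell across the sample. Floral dipping typically transforms roughly a percent or less of the eventual seeds, and their precursors are a tiny fraction of this tissue. Integration falls short by orders of magnitude.

You should therefore report no integrated copy number from this blot. The 3:1 ratio almost certainly measures Agrobacterium plasmid relative to endogenous FLS2, which you could check by reprobing for vector backbone and a bacterial chromosomal gene. To count insertions, collect seed, select T1 plants, confirm that they are free of Agrobacterium, and blot each line using a digest and probe that reveal T-DNA–plant junction fragments.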